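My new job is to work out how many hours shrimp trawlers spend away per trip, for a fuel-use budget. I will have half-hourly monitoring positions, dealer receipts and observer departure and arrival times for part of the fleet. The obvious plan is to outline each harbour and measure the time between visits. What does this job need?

I need to know whether every visit leaves a position. In the North Pacific pollock fleet it doesn't: around one trip in eight can be missing an in-port record at an end. An overlooked call would merge two trips and inflate my hours per trip.

That rate may not carry over to shrimp, so I'll test the outlines against the observer times. If they find nearly all calls and durations agree within an hour, allowing for dock travel, I'll keep them.

If not, I'll compare reporting intervals at the bad calls with the rest. Punctual records send me to fix zones or get denser positions for quick stops. Long silences mean inferring calls from distance, speed and elapsed time, with separate thresholds for each harbour.

Then I'll fill missing end ports from receipts, checking dates and feasible speeds. I'll extrapolate to the dock in small zones and add mean transit times from complete tracks in large ones. This generally matches observer durations for pollock. My first task is to request the shrimp observers' times.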